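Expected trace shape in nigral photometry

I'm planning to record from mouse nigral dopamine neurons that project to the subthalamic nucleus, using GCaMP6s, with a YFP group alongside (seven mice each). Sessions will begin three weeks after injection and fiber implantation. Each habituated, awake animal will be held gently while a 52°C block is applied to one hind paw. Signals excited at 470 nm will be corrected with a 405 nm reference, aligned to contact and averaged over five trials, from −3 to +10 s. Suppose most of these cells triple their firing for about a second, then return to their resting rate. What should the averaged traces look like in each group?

The shape will depend mostly on the indicator. GCaMP6s rises over a couple of hundred milliseconds and decays over roughly one to two seconds, so it accumulates signal during a one-second burst and stays bright after firing has returned to normal. These neurons also have ongoing calcium entry from pacemaking, so tripling their firing won't triple their fluorescence.

If the traces ended up misleading you, my first suspect would be paw withdrawal, because movement locked to contact survives averaging. However, the implant moves with the skull, the mouse is held, and the 405 nm reference removes much of any shared optical disturbance. A residual large enough to mimic the response should also appear in the YFP mice. To escape both controls, it would have to favour 470 nm, occur only in the GCaMP group and last for seconds after a brief flinch. That is unlikely.

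The step YFP can't fully check is the correction itself, since 405 nm isn't perfectly calcium-independent for GCaMP6s. That channel can dip slightly as calcium rises, inflating the corrected peak. This would modestly change the height of a real response without creating one or materially altering its shape.

You should therefore see a flat GCaMP6s baseline from −3 s to contact, followed by a rise starting within a few hundred milliseconds of the firing increase. It should peak near the end of the burst, roughly 1 to 1.5 s after contact if the cells respond promptly, and a little later if the paw takes time to warm. It should then decay smoothly, approaching baseline by roughly 4 to 7 s, with no appreciable undershoot because firing doesn't pause. A few percent ΔF/F is a rough expectation, depending on labelling and fiber placement. The YFP average should stay essentially flat, with at most a small blip at contact.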